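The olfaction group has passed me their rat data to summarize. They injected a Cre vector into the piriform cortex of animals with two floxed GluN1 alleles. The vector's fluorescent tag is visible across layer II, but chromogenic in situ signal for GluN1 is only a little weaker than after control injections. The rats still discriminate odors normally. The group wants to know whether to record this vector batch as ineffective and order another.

Layer II is densely packed, so stained neurons could hide deleted neighbors. Even loss in half the cells might leave color and behavior nearly normal, though only recordings can give the fraction in these rats. Before rejecting the batch, I will record spontaneous currents from individual neurons in several treated and control animals, without magnesium and with glycine and GABA blockers. Slow events that survive NBQX and disappear in D-AP5 mark a positive cell. Exclusively fast events that NBQX abolishes mark a negative one. Provided controls score positive, the negative fraction measures how well deletion worked.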